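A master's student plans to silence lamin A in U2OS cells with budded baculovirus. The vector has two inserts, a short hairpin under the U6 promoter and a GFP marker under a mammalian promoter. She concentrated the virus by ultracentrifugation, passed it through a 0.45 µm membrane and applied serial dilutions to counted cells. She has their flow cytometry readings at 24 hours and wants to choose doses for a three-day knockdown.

Question 1. Calculate the titre from her GFP readings and use it to set the doses. Which formula is needed?

Answer. Multiply the number of cells exposed by 0.1, then divide by the stock volume in mL that turned 10% green. This gives transducing units per mL. Each dose volume is the desired units per cell times the cell count, divided by that titre.

Question 2. When would a titre obtained after this preparation be misleading?

Answer. It would mislead if the experiment relied on soluble protein loaded beneath the envelope in insect cells. Filtering concentrated virus can sharply cut delivery of such protein with little effect on titre. She would then filter only the dilute harvest and measure protein arrival directly.

Question 3. Does she need to change her preparation?

Answer. She does not. Both the hairpin and the marker are produced from DNA after it reaches the U2OS cells, and DNA delivery tolerates filtration. She can keep her filtered stock and proceed with her usual contamination check and non-targeting control.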